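Anyone measuring mitochondria would assume it best to get their volume and enzyme activity from the same cell. But I read that MitoTracker Green, used for the volume, can reduce succinate dehydrogenase activity even after washing, possibly by reacting with thiols. One measurement spoils the other.

Genetic labels aren't automatically safer. H1-Maroon1, a fluorescent histone in a cell cycle reporter set, can make U2OS cells multiply more slowly when permanently expressed, perhaps by upsetting chromatin. In each case the label changes its host, and only unlabelled cells would reveal that.

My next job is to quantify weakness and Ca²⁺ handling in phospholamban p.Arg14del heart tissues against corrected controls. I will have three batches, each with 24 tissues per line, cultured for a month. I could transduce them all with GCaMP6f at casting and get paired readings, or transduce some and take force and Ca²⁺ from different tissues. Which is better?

Pairing would put a probe inside every working sample, leaving me no way to see its influence. GCaMP6f could affect force as the stain affects the enzyme, and it stays for weeks, as the histone does.

Unlike those labels, though, it can improve function. It slightly weakens controls but can partly treat this mutant, probably by soaking up damaging Ca²⁺. I could report a deficit near 20% when the untreated one is near 50%.

I'll take the second route, and handle the sensor as an intervention in both genotypes. Each batch gets eight untransduced tissues per line for the true deficit, eight with empty vector, and eight with a matched dose of sensor. I'll inspect absolute forces to separate mutant rescue from control impairment, and check the sensor's transients against brief Fura-2 loading of sensor-free cells.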